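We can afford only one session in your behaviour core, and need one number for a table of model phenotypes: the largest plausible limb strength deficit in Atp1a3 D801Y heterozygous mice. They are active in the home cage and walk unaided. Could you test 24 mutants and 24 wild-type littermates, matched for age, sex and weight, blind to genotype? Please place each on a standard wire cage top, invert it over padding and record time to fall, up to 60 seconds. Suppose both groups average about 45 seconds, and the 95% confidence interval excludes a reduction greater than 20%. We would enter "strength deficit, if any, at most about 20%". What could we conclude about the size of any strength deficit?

The comparison is well controlled. Littermates and blinding address background and observer bias, while weight matching equalizes the load. The stipulated confidence interval also deals with sampling error, but it bounds hanging time, so the proposed entry depends on how closely that time tracks strength.

Poor coordination, dystonic episodes or willingness to let go could affect an Atp1a3 mutant's performance. If these only shortened hanging, they would not undermine an upper bound on weakness. The greater concern is anything that lets a weak mouse stay up.

The cage top offers such an opportunity. Besides providing something to grip, its bars let a mouse hook its paws or limbs and shift the load among them. The task also demands only support of body weight, well below a healthy mouse's peak four-limb grip force. A mutant could lose considerable force and compensate through posture or by moving less, while controls fall during exploration with strength to spare. Normal walking does not exclude this, since it too requires only submaximal force.

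The 60-second limit further compresses differences. With means near 45 seconds, many animals may reach the cap, where a mouse capable of 65 seconds scores the same as one capable of 200. There is consequently no fixed conversion from percentage time to percentage force, and a strength deficit well above 20% could coexist with this result, although nothing here shows that one exists.

The result would support only "mean hanging time, capped at 60 seconds, reduced by no more than about 20%", leaving the size of any strength deficit undetermined. I recommend spending the single session on force-meter grip testing of the same blinded cohort, and entering the upper 95% confidence limit on the percentage reduction in peak grip force.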